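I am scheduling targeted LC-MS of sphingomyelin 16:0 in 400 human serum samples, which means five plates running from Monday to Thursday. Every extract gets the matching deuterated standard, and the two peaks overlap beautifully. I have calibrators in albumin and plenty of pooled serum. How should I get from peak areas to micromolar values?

Most people would calibrate on Monday and trust the labelled standard thereafter, but the area ratio itself can drift despite perfect overlap. If the slope drops by a tenth, Thursday's samples read a tenth low.

Put a full calibration series on every plate, evenly spaced in time. Fit each as ratio = a + b × concentration, weighted 1/concentration. Calculate each sample as (ratio − a)/b from the acceptable curve injected nearest to it. Scatter six pooled serum aliquots through each plate, and confirm that their calculated values stay level all week.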